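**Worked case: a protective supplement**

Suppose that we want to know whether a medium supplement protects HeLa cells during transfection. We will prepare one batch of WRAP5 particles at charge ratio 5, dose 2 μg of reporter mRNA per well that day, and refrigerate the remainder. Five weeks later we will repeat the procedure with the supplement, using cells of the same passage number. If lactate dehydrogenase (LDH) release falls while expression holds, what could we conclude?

Notice that treatment and waiting time change together. A stored mixture can continue to react, steadily exchanging its original form for others, so a single tube need not be a constant reagent. Metabolite analysts face this with the cofactor NADP, whose forms probably degrade and interconvert in stored extracts, giving misleading differences between groups.

Here the control cells receive the original form and the supplemented cells receive the later one. Free peptide, the probable source of injury, may meanwhile have joined the particles or stuck to the tube. We could therefore credit an inert supplement with protection.

Storage alone can produce the supposed result. Fresh WRAP5 particles at this dose release roughly 20% or more of maximal LDH, whereas 30–90 days at 4 °C tends to leave them mild and still effective. The size of that benefit is uncertain, so it cannot simply be subtracted. Instead, run four conditions on one plate: fresh and month-old particles, each with and without supplement. Express LDH release on a scale from untreated to fully lysed cells, check expression, and judge the supplement only between wells given particles of the same age.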